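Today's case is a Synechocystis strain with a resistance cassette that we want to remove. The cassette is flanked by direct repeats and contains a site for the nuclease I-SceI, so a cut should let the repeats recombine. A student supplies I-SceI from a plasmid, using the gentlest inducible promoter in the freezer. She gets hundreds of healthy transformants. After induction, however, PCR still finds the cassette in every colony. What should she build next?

She needs high induced output as well as low leak. Each cell holds roughly twenty chromosomes, and a trickle of nuclease leaves some uncut. Borrow the arrangement that suits Cas9 here: strong Ptrc, its 5′ UTR and constant region, then tight riboswitch B, induced with 0.25 mM theophylline. Weak PconII supports little editing, and riboswitch C is weak yet leaky. This is an extrapolation for I-SceI, so check that uninduced transformants remain plentiful and induced survivors lose the cassette. Include PnrsB driving LVA-tagged MazF, so that nickel selects for plasmid loss afterwards.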